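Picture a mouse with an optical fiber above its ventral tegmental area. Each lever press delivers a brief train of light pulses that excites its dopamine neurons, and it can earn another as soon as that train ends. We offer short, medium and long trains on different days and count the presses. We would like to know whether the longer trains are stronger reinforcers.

A mouse can press only so fast, and even modest trains can drive it to that limit. At 25 Hz, 4, 8 and 16 pulses may therefore look alike. So leave presses unrewarded for 1 s after each train ends, and see which trains still sustain responding. Pilot that wait, because labs' results differ: 3 s can suppress mice, yet gradually trained rats can tolerate 20 s. Also try requiring 5–10 presses per train. Ratios can collapse responding, but moderate ones can separate frequencies in rats. For durations, you'll have to check.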